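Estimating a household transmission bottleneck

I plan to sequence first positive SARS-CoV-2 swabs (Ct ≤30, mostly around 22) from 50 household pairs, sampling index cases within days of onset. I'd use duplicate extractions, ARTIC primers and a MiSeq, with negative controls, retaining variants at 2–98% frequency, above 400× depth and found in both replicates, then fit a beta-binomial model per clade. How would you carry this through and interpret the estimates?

What I actually measure is the fraction of amplified molecules carrying each allele, so I first wonder whether the replicate rule hides transmitted variants. At 400× depth, a 5% variant gives about 20 reads, and a Ct near 22 should supply ample templates. Losses will cluster near 2% and in the weakest swabs. To mimic a narrow bottleneck, the filter would have to erase many variants well above that limit, which is unlikely. Dropping it would admit false donor variants that appear not to transmit, itself biasing the estimate downward.

Next I ask what could give a shared signal without transmission. Primer artefacts and recurrent errors can survive duplication and inflate the estimate, so I would trim primers, mask problem sites and inspect variants recurring across unrelated households.

Finally, what would I see if donors had no diversity? I would see identical sequences whatever the bottleneck. Early infections often carry few variants, so many pairs will be uninformative, which costs precision without implying a narrow bottleneck.

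I would go ahead, confirming pairs and direction from onset dates and consensus genomes, averaging replicate frequencies and checking their agreement. For every donor variant I would retrieve the recipient frequency, keeping well-covered values below 2% or above 98% as apparent loss or fixation, and treating poor coverage as missing. I would fit the beta-binomial with the 2% threshold included, sum log-likelihoods within clades, and report intervals and the number of informative pairs. Then I would vary the threshold, drop each pair in turn and check for linked variants.

I expect mostly loss or occasional fixation, giving roughly one to three founding genomes, whereas a wide bottleneck would preserve similar frequencies in both hosts. That estimate counts lineages that established detectably, which may be far fewer than the virions inhaled. Clades with few informative pairs will probably be too imprecise to rank.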